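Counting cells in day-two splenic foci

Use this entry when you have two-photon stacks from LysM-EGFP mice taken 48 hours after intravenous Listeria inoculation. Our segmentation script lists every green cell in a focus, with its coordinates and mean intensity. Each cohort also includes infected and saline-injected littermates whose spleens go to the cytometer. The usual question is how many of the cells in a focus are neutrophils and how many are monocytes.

Expect the two cell types to be about equally green at this stage. The bright and intermediate peaks of a healthy spleen largely merge in established infection, so splitting the script's output at a saline-derived threshold gives misleading counts.

1. Acquire saline and 48-hour spleens without changing the cytometer settings, using the same dose as for imaging. A check only supports the conditions under which it was made.

2. Gate CD11b-positive cells on surface stains alone. Neutrophils are Ly6G-positive and Ly6C-intermediate, and inflammatory monocytes are Ly6G-negative and Ly6C-high. Everything else depends on this step, since the lysozyme promoter can respond to activation and maturity and so cannot vouch for identity.

3. Record neutrophil median EGFP divided by monocyte median EGFP, mouse by mouse, so that variation between animals does not blur the result. Anticipate a severalfold ratio after saline and something near one after infection.

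4. Bin the two histograms identically, divide each by its cell count, and sum the smaller entry across bins. Medians ignore spread, whereas this overlap tells you how well cells can be told apart. With equal numbers of each type, the error rate cannot be less than half the overlap.

5. Verify that saline spleens show separate EGFP peaks and that infected spleens still show two clear antibody-defined populations. Together, these make poor gating an unlikely cause of merging.

6. Compare each type with its saline counterpart to learn the direction of bias. Monocyte brightening inflates a threshold-based neutrophil count, and neutrophil dimming reduces it.

7. When overlap is substantial, enter one total per focus under "myelomonocytic cells." Dividing that total requires a second label or a depletion shown by surface staining to be selective.

The convergence is only thinly documented, with no established onset or overlap percentage. Repeat these steps whenever you change the time point, organ, infection or reporter.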